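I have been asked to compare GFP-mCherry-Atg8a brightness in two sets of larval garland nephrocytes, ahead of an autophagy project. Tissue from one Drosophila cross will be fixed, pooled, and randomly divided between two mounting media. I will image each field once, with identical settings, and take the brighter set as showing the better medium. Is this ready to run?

Unequal bleaching is the obvious worry, but every field gets the same single exposure.

I am also comparing levels of something that cells continually make and destroy, and a difference in destruction can masquerade as a difference in something else. In living nephrocytes, autophagy probably consumes this reporter so quickly that lower whole-cell GFP can signal greater activity, while puncta and mCherry are unreliable. Labs' findings are mixed, so the later genotype comparisons will need that direction checked.

This confusion requires turnover to differ between my groups, however. They are drawn at random from one pool after fixation, when synthesis and digestion have already stopped, so neither medium can alter autophagy.

The plan can run as written. I will measure background-subtracted intensity in both channels, compare the two sets, and choose the medium that gives the stronger signal.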